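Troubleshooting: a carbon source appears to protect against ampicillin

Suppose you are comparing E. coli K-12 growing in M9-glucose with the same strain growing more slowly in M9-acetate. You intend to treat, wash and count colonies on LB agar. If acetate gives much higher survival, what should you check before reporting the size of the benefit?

**Possible cause:** The plates may recover different shares of survivors. In a uropathogenic strain, LB agar undercounts ampicillin survivors from M9-glucose roughly 50-fold, yet matches imaging when 80 g/L α-methylglucoside slows growth. Modest protection therefore looks enormous. K-12 needs its own test, and so does acetate, since that additive might act osmotically.

**Check:** Divide washed samples from each medium, before and after treatment, between plates and a most probable number (MPN) count. For MPN, make three tenfold series, 50 µL into 450 µL, in the culture's own medium without drug. Guard against evaporation and start with several hours of lag plus about 28 doublings, which takes longer on acetate. Look up the positive wells in an MPN table. Fix any disagreement in untreated samples first, and add wells if results are borderline.

**Action:** Keep plates if treated counts match within about fivefold on both carbon sources. If MPN is about tenfold or more higher only after treatment in either, confirm with independent cultures and report both by MPN.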